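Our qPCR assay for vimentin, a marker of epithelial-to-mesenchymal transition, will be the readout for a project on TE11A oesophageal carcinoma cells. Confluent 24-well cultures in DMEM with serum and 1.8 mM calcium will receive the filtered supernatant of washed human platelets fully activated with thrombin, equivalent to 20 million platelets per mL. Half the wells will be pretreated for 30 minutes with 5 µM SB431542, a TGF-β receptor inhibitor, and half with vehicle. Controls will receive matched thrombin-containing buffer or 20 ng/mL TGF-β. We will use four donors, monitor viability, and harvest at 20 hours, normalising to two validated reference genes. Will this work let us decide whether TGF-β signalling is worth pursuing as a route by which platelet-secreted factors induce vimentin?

Thrombin comes along with the platelet supernatant and can signal to carcinoma cells through protease-activated receptors, so it could move vimentin by itself. The buffer control carries matched thrombin, however, and washing removes most plasma, so we can reasonably assign any extra induction to material the platelets released.

Serum also contains TGF-β, and the cells may make their own. SB431542 could therefore lower vimentin without touching anything the platelets did. Because half the wells receive inhibitor, we can compare supernatant with buffer under each pretreatment and ask whether the fold induction shrinks. That separates a lower baseline from a blocked response, while viability and the two reference genes guard against mistaking sick cells for inhibition.

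The positive control is a stronger stimulus than the supernatant. Platelets hold a few tens of nanograms of TGF-β per billion, so 20 million per mL should supply around 1 ng/mL, much of it latent, against 20 ng/mL of active cytokine. Yet cells can respond to tenths of a nanogram per mL, and we are not asking the two responses to match. Confluent cells in this much calcium could also form junctions that restrict receptor access, but the TGF-β wells share those conditions and would expose an unresponsive culture. Twenty hours is a reasonable interval for vimentin mRNA to rise.

The inhibitor blocks ALK4 and ALK7 as well as the TGF-β receptor ALK5, so loss of induction would not prove which ligand was responsible. That would matter for a final mechanistic claim, but we are only choosing whether to follow the pathway, and four donors can reveal a large, consistent effect.

We can be fairly confident that this design supports that decision, and should go ahead as planned. Induction that shrinks with the inhibitor would justify pursuing TGF-β signalling, whereas induction that persists while the positive control is blocked would point us elsewhere.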